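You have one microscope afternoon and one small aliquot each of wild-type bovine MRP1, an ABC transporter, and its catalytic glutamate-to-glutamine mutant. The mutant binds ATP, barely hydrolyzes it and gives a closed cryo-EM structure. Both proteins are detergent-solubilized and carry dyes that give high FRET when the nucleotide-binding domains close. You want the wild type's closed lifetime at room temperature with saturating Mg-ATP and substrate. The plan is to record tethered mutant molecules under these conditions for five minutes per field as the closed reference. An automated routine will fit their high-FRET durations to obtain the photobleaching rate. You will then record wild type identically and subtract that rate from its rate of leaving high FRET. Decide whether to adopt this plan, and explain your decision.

Let's see what the subtraction requires. A wild-type molecule leaves high FRET either by opening or by losing a dye, and independent rates add. So the arithmetic works, provided the mutant's high-FRET periods end only through bleaching.

Could the dyes bleach differently on the two proteins? With the same labels, buffer and illumination, that seems a small concern. ATP depletion is also unlikely with saturating nucleotide and so few tethered molecules.

Now take one mutant molecule. It binds ATP, closes and barely hydrolyzes. Does it have to stay closed? ATP binding is reversible, and the domains can separate without any chemistry. The cryo-EM structure tells us that the closed state is well populated, but says nothing about how long each visit lasts. A molecule that opens every thirty seconds and recloses within two would be closed about 94% of the time, yet could open repeatedly during our movie.

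The routine would count every one of those openings as bleaching. We would then subtract real opening from the wild-type rate and overestimate its lifetime. If both proteins are limited by a similar slow conformational step, the difference could approach zero or turn negative. I can't tell from these facts how fast the mutant opens, but over minutes in detergent it is a serious risk, and a clean exponential fit would not reveal it.

Fortunately, the traces can separate these events. On opening, the acceptor should fall to a lower level while the donor rises, and high FRET can return. Donor bleaching extinguishes both channels, while acceptor bleaching leaves a permanent donor-only signal. If open-state FRET is too near zero to distinguish, brief direct excitation of the acceptor will show whether it survives.

So I wouldn't adopt the plan as written, and I'm quite sure of that choice. Let's record wild type first and fit its closed dwells with true openings as events, treating bleaching and the movie's end as censored observations. Any remaining time can go to the mutant, whose closed lifetime is something to measure.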